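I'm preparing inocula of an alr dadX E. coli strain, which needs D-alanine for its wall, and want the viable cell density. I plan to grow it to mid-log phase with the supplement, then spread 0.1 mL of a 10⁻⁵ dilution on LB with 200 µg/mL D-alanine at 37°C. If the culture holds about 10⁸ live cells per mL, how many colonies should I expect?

A colony count relies on a later outcome, and such readouts miss cases where the outcome doesn't follow. A yeast killing assay, for example, misses nuclease cuts near a dispensable chromosome end because the cells survive them. With your kind of strain, unsupplemented LB undercounts escapees, probably because their poorly built walls give way.

That requires a shortage of wall precursor, however, and your broth and plates both supply it. These cells can build normal walls, so this is an ordinary viable count. Expect about 100 colonies. Use your supplemented LB, average a few plates, and multiply by 10⁶ to get colony-forming units per mL.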